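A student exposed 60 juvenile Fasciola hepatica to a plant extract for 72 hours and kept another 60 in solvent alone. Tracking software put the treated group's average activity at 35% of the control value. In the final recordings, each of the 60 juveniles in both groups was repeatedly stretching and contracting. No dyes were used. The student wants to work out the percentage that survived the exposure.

Most people would divide the number moving by the number examined, and here that is correct. The reason follows from how the counts arise.

Each of N juveniles is either moving (M), alive but motionless (P), or dead (D), so N = M + P + D. True percentage survival is 100 × (M + P) / N. A movement count gives 100 × M / N, which falls short by 100 × P / N.

That shortfall matters when a treatment leaves flukes still. Paralysed juveniles can live for days, even at doses far above the motility IC50, and a recording cannot divide the still group into P and D. An independent test, such as live/dead staining, is then needed.

In this experiment, however, every juvenile was actively contracting. With M = N = 60, P + D = 0, so there are no motionless animals to classify. Survival at 72 hours is 100 × 60 / 60 = 100% in both groups, and staining is unnecessary. The student should report that figure and, separately, 65% inhibition of motility.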